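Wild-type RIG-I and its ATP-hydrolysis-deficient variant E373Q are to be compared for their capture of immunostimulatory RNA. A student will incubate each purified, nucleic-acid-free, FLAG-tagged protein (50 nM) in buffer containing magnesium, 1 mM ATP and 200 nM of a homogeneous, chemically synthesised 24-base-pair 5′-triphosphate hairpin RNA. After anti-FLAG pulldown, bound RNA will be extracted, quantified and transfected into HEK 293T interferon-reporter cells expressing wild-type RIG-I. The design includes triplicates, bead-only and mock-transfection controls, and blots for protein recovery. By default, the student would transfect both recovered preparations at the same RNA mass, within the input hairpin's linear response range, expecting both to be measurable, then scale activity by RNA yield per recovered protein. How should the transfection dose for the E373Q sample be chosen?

Dosing at equal mass works if the measured mass really is hairpin, the reporter responds proportionally to it, and any difference in capture is retained in the final comparison.

The first concern is that equalising the dose erases the difference you want. If E373Q retains three times as much RNA, equal-mass transfection does hide that factor, but your scaling by yield per recovered protein restores it. Working in the linear range makes that multiplication valid once the mock background is subtracted. Transfecting equal fractions of each eluate would give the same information, with more risk of saturating the reporter.

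Could the proteins select RNAs of different potency, making the input hairpin a poor guide to dose? With cellular RNA they could, but your proteins are free of nucleic acid and are offered one homogeneous species. Chemical synthesis also avoids the by-products of in vitro transcription. RIG-I's ATPase acts on free ATP, while the RNA's triphosphate is held in a separate binding domain, so both proteins should release the same intact ligand.

The least directly established point is the mass measurement, since ATP absorbs at 260 nm and E373Q may retain more of it. However, one bound ATP beside a hairpin of roughly 50 nucleotides adds only a few percent, even if it survives extraction. Carryover of free ATP would show up in the bead-only control, as would RNA sticking to the beads.

The mutant's own signalling behaviour should not carry through either. Extraction removes the protein, and both preparations are then sensed by the same wild-type RIG-I in the reporter cells. Nor should the RNA supply limit capture, because the hairpin is in fourfold excess, while your blots account for unequal protein recovery.

I would therefore expect similar activity per nanogram from both preparations, with any difference between the proteins appearing in RNA yield per recovered protein. Matching reporter signals would confirm that the captured RNA remains equally stimulatory, and would be fully compatible with a difference in capture.

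Have the student transfect the E373Q sample at the same RNA mass as the wild-type sample, within the hairpin's linear range, and scale by yield per recovered protein as planned.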